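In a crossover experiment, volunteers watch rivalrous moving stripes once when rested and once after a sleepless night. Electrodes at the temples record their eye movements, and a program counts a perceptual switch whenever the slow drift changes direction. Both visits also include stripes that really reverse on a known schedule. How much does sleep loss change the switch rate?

Suppose the program catches a fraction h of T true switches per minute, while noise adds f. It records M = hT + f, which exceeds T below f/(1 − h) and falls short above it. Slow switching is overcounted and fast switching undercounted, even with correlations near 0.9 and no selective loss of brief percepts.

Subtracting visits gives ΔM = hΔT, so the raw change is probably too small. Evidence for this model is sparse, so regress detected on scheduled reversal rates for each visit. If the lines agree, divide ΔM by their slope. Otherwise, compute (M − f)/h per visit.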